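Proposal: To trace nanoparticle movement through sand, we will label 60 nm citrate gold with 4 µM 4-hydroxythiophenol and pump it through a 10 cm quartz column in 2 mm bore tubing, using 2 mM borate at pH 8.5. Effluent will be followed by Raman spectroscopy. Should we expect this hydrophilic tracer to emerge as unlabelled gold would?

Review: A tracer is useful only if labelling leaves its behaviour intact, and this label replaces the source of the particles' mutual repulsion. Colloids that lose their charge form clumps, which settle or lodge in pores. With this thiol displacing citrate, I expect rapid precipitation and little gold in the effluent. You would credit the sand with retention that your label caused.

Hydrophilicity doesn't predict which thiophenols keep citrate gold dispersed, but the Hammett constant does. Hydroxy donates electrons (σp −0.37) and fails, as do methoxy and amino, whereas electron-withdrawing groups preserve the negative surface. Please restrict the candidates to strongly positive σp, then pick a band clear of your effluent's background. Cyano (0.66, 2225 cm⁻¹) is a good choice. Before loading the column, confirm that the spun and resuspended tracer is still red, with a zeta potential close to that of uncoated gold, about −50 mV.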